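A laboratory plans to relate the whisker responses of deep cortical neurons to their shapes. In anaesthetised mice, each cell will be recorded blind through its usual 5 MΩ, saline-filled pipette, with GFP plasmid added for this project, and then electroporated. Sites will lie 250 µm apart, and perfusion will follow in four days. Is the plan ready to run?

A solution has been inherited from a method that leaves membranes intact, for use in one that punctures them. What formerly stayed outside can now get in, and may harm the cell after all the readings have been taken.

The saline should give good recordings, but the laboratory should expect almost no labelled neurons to match them to. Sodium overload is a possible, untested reason. The evidence is limited to one group, but success at recording does not validate saline for electroporation.

The plan needs potassium gluconate internal solution first: 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP. The operator should stop at an 8–10% resistance rise, evoke spikes to confirm any silent neuron, and inspect two or three brains for labelling before scaling up.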